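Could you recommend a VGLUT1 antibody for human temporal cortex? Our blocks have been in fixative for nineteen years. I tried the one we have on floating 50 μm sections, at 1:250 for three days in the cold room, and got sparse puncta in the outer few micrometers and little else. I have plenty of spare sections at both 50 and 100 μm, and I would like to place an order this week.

Brain fixed for many years often labels only at its edges after three days, even when the epitope survives throughout. Your antibody may therefore be fine, and I would hold the order for about eleven days.

Leave spare sections in PBS under the culture hood's ultraviolet lamp for 18–24 hours so that autofluorescence obscures fewer puncta. Permeabilize and block as usual, adding no retrieval or clearing. Stay at 1:250, but swap in freshly made primary every 72 hours, stopping adjacent sections after the first, second and third rounds. Plan on two rounds at 50 μm. At 100 μm, plan on three, and do the two-hour secondary twice with new solution.

Image these and no-primary controls at matching settings, and graph signal minus background by depth. You want the earliest round at which crisp puncta fill the middle as well as the edges. Buy another antibody if none does.

This advice rests mostly on visual assessment. Whether swapping beats a stronger solution or one equally long soak has not been established.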